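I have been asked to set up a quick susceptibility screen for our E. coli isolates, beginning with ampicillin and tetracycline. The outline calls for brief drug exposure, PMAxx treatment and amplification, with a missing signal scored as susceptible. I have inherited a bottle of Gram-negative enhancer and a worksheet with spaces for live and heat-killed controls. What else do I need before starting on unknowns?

I need to know that resistant cells keep their signal after treatment. Ampicillin followed by enhancer can wipe it out, and neither worksheet control would tell me, because neither sees antibiotic. Yet I cannot simply shelve the bottle, since tetracycline-susceptible cells may look resistant without it.

For each drug, I'll expose known resistant and susceptible strains and try no dye, dye alone and dye with enhancer. I'll accept only a condition that preserves the resistant signal and removes the susceptible one. These effects aren't widely verified, so both exposed strains will accompany every run.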